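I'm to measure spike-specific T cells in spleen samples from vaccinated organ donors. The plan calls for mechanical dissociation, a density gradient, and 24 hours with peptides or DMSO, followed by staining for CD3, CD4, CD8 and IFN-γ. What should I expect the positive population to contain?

I'm taking a one-marker definition into another tissue, where anything sharing that marker will be counted under the wrong name. Collagen on extracted brain electrodes gets called scar that way, even when it belongs to normal membrane.

In blood cultures this long, IFN-γ from specific T cells activates MAIT, γδ and NK cells until they can predominate among producers. Neither DMSO subtraction nor CD69 gating clears them. I suspect that spleen will give a similar mixture, exaggerating its memory population, but I can't assume the size.

I'll pilot eight against 24 hours in several donors and identify the IFN-γ+ events by lineage. Bystanders, if involved, should appear mainly at the later time. For any 24-hour result, I'll remove TCRγδ+ and MR1/5-OP-RU tetramer-positive MAIT cells from the live CD3+ gate before selecting CD4 or CD8.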